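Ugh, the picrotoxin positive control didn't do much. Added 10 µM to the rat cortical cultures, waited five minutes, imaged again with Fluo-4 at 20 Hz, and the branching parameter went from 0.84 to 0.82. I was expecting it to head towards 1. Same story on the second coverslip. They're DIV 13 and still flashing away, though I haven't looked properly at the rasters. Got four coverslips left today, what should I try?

Look at the rasters and raw whole-field traces before using another coverslip. My best bet is that the drug worked and the estimate missed it. Disinhibition often produces large bursts separated by silence, which needn't raise the branching parameter, especially when recruitment happens within one 50 ms frame.

1. If bursts became larger or more synchronous, the problem is the readout. Compare burst amplitude, interval and fraction of cells recruited, and keep 10 µM for the remaining coverslips, saving one for vehicle.
2. If nothing changed, the block may be too weak, as 10 µM is on the low side. Take a ten-minute baseline on one coverslip, add freshly diluted picrotoxin to 50 µM, wait ten minutes and record for ten more. Go to 100 µM if needed. Premix it in warm bath solution and keep DMSO around 0.1%.
3. If nearly every cell already joined each baseline burst, there may be little room for an increase. Try a partial AMPA block with about 1 µM CNQX to see whether the estimate can move down.

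Once a dose works, repeat it on two coverslips and give the last one vehicle. If 100 µM does nothing, try 10 µM gabazine to test for a bad stock. If both fail, inhibition may still be immature, so repeat at DIV 18 to 21.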